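A cytometrist naturally assumes that anything in blood bearing CD45 is a leukocyte, and excludes it when hunting for tumor cells. Some tumor cells are thereby thrown out, because they also wear CD45, probably borrowed from particles released by leukocytes.

Someone trained on mice likewise expects CD4 antibodies to leave B cells alone. In the rat spleen they bind most of one large B-cell subset, which a T-cell depletion would then be expected to remove. In both cases, the tool for removing one population also recognizes the one to be kept.

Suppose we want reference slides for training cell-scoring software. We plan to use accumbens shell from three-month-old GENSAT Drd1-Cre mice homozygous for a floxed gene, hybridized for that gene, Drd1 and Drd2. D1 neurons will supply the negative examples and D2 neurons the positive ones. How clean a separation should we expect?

These labels presume that removal stops at a marker's accepted boundary, but such boundaries are only as good as the range of cells and ages examined. Cre is our removal tool, and D2 neurons are the cells we mean to keep. Be prepared for poor separation. With this driver, most shell D2 neurons can lose the mRNA too, leaving only about a quarter of all neurons positive. The software would learn to treat background as expression. This is known for just one gene, so test each allele.

1. Hybridize Cre-negative and germline-null tissue in the same batch as the conditional.
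2. Train and set thresholds on those two genotypes. A one-dot rule can pass about a fifth of null cells.
3. For each neuron type, compute (conditional − null)/(Cre-negative − null) from the positive fractions.
4. Accept conditional D2 cells as positive examples only if their value approaches one.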